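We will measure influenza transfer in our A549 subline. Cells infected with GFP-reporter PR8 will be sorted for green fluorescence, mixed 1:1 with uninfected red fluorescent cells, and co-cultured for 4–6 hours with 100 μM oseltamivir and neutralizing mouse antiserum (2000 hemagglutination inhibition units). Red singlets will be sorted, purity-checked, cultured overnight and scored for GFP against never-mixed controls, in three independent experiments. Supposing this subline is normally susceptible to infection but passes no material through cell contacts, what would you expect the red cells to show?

Let's trace how a red cell could turn green if nothing passes through contacts. The obvious route is free virus, since these cells are susceptible and the donors can bud virions during co-culture. Oseltamivir hinders release but does not block entry, so we are relying mainly on the antiserum to protect the recipients. To get even a few percent green at a 1:1 ratio, we would need a few successful infections per hundred donors within 4–6 hours, despite restricted release and a large excess of neutralizing antibody. An occasional escape is possible, but that much is unlikely with serum that neutralizes PR8.

Could virus ride through the sort and infect overnight, once the inhibitors are washed away? We would mostly be carrying over antibody-coated particles, and sorting greatly dilutes the medium. PR8 also spreads poorly in A549 cells without added trypsin, so a rare infection should stay rare.

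Then we have the sort itself. A green donor stuck to a red cell, or sorted by mistake, could contribute GFP the next day. Singlet gating and the purity check should hold that to a trace, and a stray donor would be green without being red. We would need a substantial sorting failure, which that check should reveal, to produce a convincing positive population.

So we expect the red cells to remain essentially GFP-negative after overnight culture, at or very near the never-mixed background in all three experiments. We might see a few scattered green events, but no substantial, reproducible population of red cells expressing GFP. Normal susceptibility doesn't change that, because the route through the medium is blocked and, by our assumption, contacts deliver nothing.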